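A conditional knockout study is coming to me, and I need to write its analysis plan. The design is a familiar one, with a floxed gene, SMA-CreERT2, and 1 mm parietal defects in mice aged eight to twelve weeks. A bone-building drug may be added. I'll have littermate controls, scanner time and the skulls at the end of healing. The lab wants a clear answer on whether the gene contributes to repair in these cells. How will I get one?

The default would be to compare one microCT bone volume per mouse, but that can come out negative when a knockout has reduced bone locally. I expect week-five new bone to be about 60% dural, 30% at the leading edge and 10% on the outer surface, and this driver labels few dural cells.

To get the overall loss, I multiply each site's share by its fractional loss and add the products. Losing half of the edge and outer bone gives 15% plus 5%, only a fifth of all new bone. I can't say that this dilution is what makes scans miss an effect, as noise or poorly detected thin bone could also do it. Tracing by site works in any of those cases.

Here is my order of work.

1. I'll look at injured Ai9 reporters on our deletion schedule and trace a few control defects, to see labeling and bone formation side by side. If reporters aren't available, I'll go straight to analysis by site.
2. I'll commit beforehand to new bone area at the targeted sites as the primary outcome.
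3. Knockouts and Cre-negative controls will both get tamoxifen, at 1 mg per mouse intraperitoneally on days −2, 2, 4, 6 and 14, counting surgery as day zero.
4. I'll collect at five weeks, protecting both surfaces, then decalcify and cut 10 μm sagittal sections through the center for hematoxylin and eosin.
5. I'll separate new from old bone by cement line, staining and collagen alignment. Bone above the old outer cortex, beyond the cut edge and beneath the old inner cortex will each get its own tracing, including growth outside the hole.
6. I'll test genotype within each site. If the drug goes in, I'll add vehicle groups and test the genotype-by-treatment interaction.

My answer to the lab will rest on the comparisons at the sites where the driver recombines.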